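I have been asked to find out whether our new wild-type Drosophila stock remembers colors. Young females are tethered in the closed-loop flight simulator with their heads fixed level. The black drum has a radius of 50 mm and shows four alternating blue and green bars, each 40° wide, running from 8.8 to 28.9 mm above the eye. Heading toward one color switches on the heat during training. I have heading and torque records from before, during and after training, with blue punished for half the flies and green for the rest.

The usual approach is to read the heat-off preference as memory, and its flaw is that a low score can come from the layout. On black, colored bars at or below eye level can give almost no memory, even in flies that distinguish them and dodge the heat. Their centers belong about 20° above the eye's equator.

Here the lower edge is at arctan(8.8/50), or 10°, and the upper edge is at arctan(28.9/50), or 30°. Frontal retinal elevation is roughly pattern elevation minus upward head pitch, and these heads are level. The bars are therefore already centered at +20°. The problem does not arise, so I will do the ordinary analysis.

1. I will divide each heading record into four 90° quadrants centered on the bars, and label them safe or punished according to that fly's training.
2. For each fly, I will total the time in each kind of quadrant during the final test, with the heat off. Training periods stay out of this score because a fly can escape heat without remembering a color.
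3. I will calculate the preference index as (safe time − punished time)/total time. Zero means indifference, and positive values favor the safe color.
4. I will calculate the same index before training to see whether the flies arrived with a bias.
5. I will inspect the blue-punished and green-punished groups separately, then combine them with equal weight so that a fixed color preference cancels.
6. I will test the final scores against zero, counting each fly once, and report the mean with its confidence interval.

A reliably positive score will mean that this stock remembers the colors. Otherwise, I will report that we detected no memory in this assay, with the interval showing how much we could have missed. The bars can stay where they are.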